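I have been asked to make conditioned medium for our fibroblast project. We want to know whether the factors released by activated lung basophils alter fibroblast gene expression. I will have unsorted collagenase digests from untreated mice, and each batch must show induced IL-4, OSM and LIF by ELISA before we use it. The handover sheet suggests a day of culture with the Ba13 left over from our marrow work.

Whatever I measure in that medium will be spontaneous release plus triggered release, minus what is consumed or degraded. I therefore need an effective trigger above all, and then the right harvest time.

Ba13 is a poor bet. Lung basophils transcribe its target, CD200R3, yet at 1 µg/mL it can induce none of these cytokines in digests. I could end up feeding the fibroblasts nothing but background.

I'll use anti-FcεRIα, clone MAR-1, at 1 µg/mL on a million cells per well in 200 µL of DMEM with serum. Naive cells need no priming. I'll take the medium at 3 hours, since waiting a day raises background and loses the LIF increase. Every batch gets isotype and untreated counterparts, and the fibroblasts also need an antibody-only control.

Experience varies between labs, so my first batch will compare both antibodies, with IL-4 over isotype as the test. I'll label the product as lung-cell medium until a basophil depletion shows where the activity comes from.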